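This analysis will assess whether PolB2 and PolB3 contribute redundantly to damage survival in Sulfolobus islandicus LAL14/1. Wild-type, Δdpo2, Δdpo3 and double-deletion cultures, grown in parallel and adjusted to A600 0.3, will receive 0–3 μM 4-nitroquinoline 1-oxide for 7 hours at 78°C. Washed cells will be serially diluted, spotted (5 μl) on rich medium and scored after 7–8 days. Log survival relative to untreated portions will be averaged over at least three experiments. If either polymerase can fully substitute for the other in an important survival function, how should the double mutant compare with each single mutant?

Suppose you reached the wrong answer with healthy untreated spots and a sensible wild-type killing curve. One step those controls can't see is strain identity, since the deletions may look identical without damage. A swap could hide the phenotype, and 1% contamination with a tolerant strain would cap the double mutant's apparent defect at about a hundredfold. That would need a contaminated stock or a repeated handling error, however, and nothing here suggests either. PCR of both loci in the assay cultures is enough to cover it.

The other blind spot is whether the challenge calls on the shared function. 4-Nitroquinoline 1-oxide produces bulky adducts and oxidative damage, but other repair routes or Dpo4 might handle these, leaving even the double mutant looking normal. That would limit a negative conclusion to this agent and dose range. It doesn't alter your prediction, which assumes the shared function matters for survival, and your dose series gives a reasonable chance of seeing it.

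If either polymerase can fully substitute for the other, both single mutants should track wild type, while the double should survive clearly worse than either, with the gap generally widening with dose until you reach the detection limit. After normalising to untreated cells, its log survival deficit should exceed the sum of the two single-mutant deficits, each of which should be near zero. Each additional tenfold loss will appear as growth ending one tenfold dilution earlier. A double mutant no more sensitive than the singles, despite substantial killing, would argue against important redundancy under these conditions.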